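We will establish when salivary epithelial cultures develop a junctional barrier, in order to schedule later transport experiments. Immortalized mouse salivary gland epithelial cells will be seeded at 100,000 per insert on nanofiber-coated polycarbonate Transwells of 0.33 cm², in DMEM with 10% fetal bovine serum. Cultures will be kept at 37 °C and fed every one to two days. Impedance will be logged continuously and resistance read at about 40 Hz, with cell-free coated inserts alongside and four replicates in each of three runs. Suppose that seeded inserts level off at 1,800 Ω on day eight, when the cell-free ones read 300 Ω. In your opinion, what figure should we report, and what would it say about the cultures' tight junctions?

The obvious reading is that the cells have formed a resistive barrier by day eight. Subtracting the coated blank leaves 1,500 Ω, and multiplying by 0.33 cm² gives 495 Ω·cm².

That reading would be undermined if much of the signal came from something other than the cell layer. The nanofiber coating, filter and medium all add resistance, but the blanks share them, so the subtraction accounts for them. The other consideration is whether 40 Hz is low enough, since alternating current can bypass junctions through the capacitance of cell membranes. At a typical value of roughly 1 µF/cm², this layer would have a capacitive reactance of about 12,000 Ω, some eight times its resistance. Acting in parallel, that lowers the reading by only about 1–2%, too little to affect the interpretation. A merely crowded layer with open spaces between its cells would generally give tens of Ω·cm², well short of this value.

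The straightforward reading therefore holds. Report a blank-corrected transepithelial electrical resistance of about 500 Ω·cm², with the variation across the three independent runs. It indicates a confluent epithelium with functional, moderately tight junctions that restrict the passage of ions between cells. Transport experiments can reasonably be scheduled from day eight, while resistance remains at its plateau.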